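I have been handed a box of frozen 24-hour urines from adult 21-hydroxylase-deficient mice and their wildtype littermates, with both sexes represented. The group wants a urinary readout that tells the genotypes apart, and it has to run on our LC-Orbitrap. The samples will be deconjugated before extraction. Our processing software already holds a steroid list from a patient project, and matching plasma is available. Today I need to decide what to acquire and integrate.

What catches my eye is a patient-derived list being applied to mice. With no CYP17A1 in the adult adrenal, these animals accumulate progesterone. Adding pregnanediol to the list would still leave a gap, because mice attach more hydroxyls than human metabolism predicts, whatever instrument I use.

My target for both sexes should be tetrahydroprogesterone bearing three further hydroxyls, provisionally at 6, 11 and 16. For C21H34O5, I calculate a neutral mass of 366.2406 and a protonated ion at m/z 367.2479. I will acquire full scans, retain unannotated features, check adducts and water losses, and look for enrichment in mutants within each sex.

Accurate mass cannot exclude tetrahydrocortisol, an isomer, so I need retention times and fragment spectra too. Tetrahydrocorticosterone can only back up the female results, since even normal males may show none.

The marker rests on limited GC-MS evidence, so I must verify it by LC. I will set separate male and female cutoffs, challenge them with new genotyped animals, and compare against plasma progesterone. Lacking a standard, I will call the identity tentative and the amounts semiquantitative.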